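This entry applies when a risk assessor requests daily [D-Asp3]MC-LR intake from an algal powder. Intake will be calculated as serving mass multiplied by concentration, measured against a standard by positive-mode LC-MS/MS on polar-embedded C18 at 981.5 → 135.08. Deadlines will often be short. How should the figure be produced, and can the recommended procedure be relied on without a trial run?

1. Run powder extract beside the standard. Isomers lacking an Adda backbone methyl share this transition and overlap, inflating intake if present. Supplement evidence is limited.
2. Look for 553.3, 361.2 and 585.3 rising together under the peak, beyond the standard's traces. This identification is dependable, given adequate sensitivity.
3. For separate quantitation, try 539.3. This does need a trial: validate performance and limits, and confirm separation from [Dha7]MC-LR, which also gives it.
4. If the three ions are absent, calculate normally. Otherwise, report summed-isomer intake until a selective transition is validated.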